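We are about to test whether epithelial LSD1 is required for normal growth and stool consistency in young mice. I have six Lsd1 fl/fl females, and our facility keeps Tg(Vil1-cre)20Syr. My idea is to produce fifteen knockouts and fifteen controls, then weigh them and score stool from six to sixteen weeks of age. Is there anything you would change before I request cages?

Change the driver first, by importing Villin-Cre 1000, JAX 021504. Expect your facility's line to leave roughly a tenth to two-fifths of the epithelium LSD1-positive. That tissue probably compensates, so the mice can look well despite badly abnormal mutant patches. Complete loss brings poor weight gain and usually diarrhea.

1. Mate the imported line to your females, then mate Cre-positive fl/+ offspring to fl/fl. A quarter of the pups will be knockouts and a quarter Cre-negative fl/fl controls.
2. Before scaling up, stain duodenal, jejunal, ileal and colonic Swiss rolls from several knockouts for LSD1. Stroma should stay positive. PCR cannot show that deletion is complete.
3. Divide positive crypts by crypts scored for each segment and mouse, and continue only if the result is near zero.
4. Begin weighing by two weeks, since the gap opens as pups move to solid food.
5. Repeat the staining at sixteen weeks. Lysozyme-positive crypts suggest escape, because full knockouts lack Paneth cells.

Findings differ among labs, and other strain differences may contribute, so treat the pilot as your check that this holds in your colony.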